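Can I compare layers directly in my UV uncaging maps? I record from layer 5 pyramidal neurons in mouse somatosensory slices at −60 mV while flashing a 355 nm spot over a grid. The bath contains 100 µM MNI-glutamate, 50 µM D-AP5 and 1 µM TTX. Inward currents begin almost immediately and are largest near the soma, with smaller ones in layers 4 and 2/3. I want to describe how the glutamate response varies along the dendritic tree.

Yes, you can analyze these as ordinary maps of direct glutamate responses.

One-photon uncaging does read low when the signal depends on presynaptic neurons firing. In that kind of experiment, parvalbumin (PV) interneurons spike first and can apparently keep neighboring excitatory cells below threshold, so it helps to silence them with halorhodopsin during each flash. Your bath contains TTX, however. Neither cell type is firing, and your currents come from receptors on the recorded neuron itself. There are no presynaptic spikes for inhibition to suppress, and you have no need for an opsin.

Here is how to carry on.

1. Confirm as usual that TTX has washed in and blocked sodium spikes. Monitor series resistance, and discard recordings in which it drifts substantially.
2. Keep flash power and duration constant. Sample the grid in pseudorandom order, leaving about 5 seconds between flashes so that glutamate clears and receptors recover.
3. Repeat the grid several times and average the traces at each site, which reduces the contribution of miniature events.
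4. Subtract the baseline before the flash, then measure peak current and charge in a fixed window starting at the flash. Keep onsets earlier than 3 ms. Connectivity studies discard these direct responses, but they are your signal.
5. Fill the neuron with dye and align its dendrites with the grid. Use sites far from any branch to estimate the noise.
6. Plot responses against layer and distance along the dendrite. Also express them per length of illuminated dendrite, since a spot covering several branches reaches more receptors.
7. Summarize each neuron before pooling, and account for neurons taken from the same mouse.

Describe the result as glutamate-evoked current measured at the soma. Dendritic filtering and imperfect voltage control attenuate distant responses, so smaller currents in the upper layers do not by themselves establish lower receptor density.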